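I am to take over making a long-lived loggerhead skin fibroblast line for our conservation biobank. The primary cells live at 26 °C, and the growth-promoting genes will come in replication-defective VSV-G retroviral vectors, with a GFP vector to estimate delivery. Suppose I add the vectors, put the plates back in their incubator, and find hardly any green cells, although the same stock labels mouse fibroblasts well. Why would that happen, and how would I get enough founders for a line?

That is the outcome I should expect from infecting at 26 °C. These fibroblasts transduce poorly at their growth temperature, while at 37 °C the same type of vector gets into about one cell in three. Mouse cells are infected at 37 °C as a matter of course, so the contrast would give me no reason to abandon either the stock or the turtle culture.

Why warmth helps is a separate question. Integrase or another vector enzyme might need mammalian temperatures, or the cells might take up particles faster, but neither idea has been tested. An overnight warm infection works in either case, and it leaves enough survivors to establish long-lived lines when growth-promoting genes are delivered. I can skip a temperature pilot and save the primary cells.

My steps will be these:

1. I will seed dividing, subconfluent cells at 26 °C, with wells for the growth-promoting vectors, wells for GFP and wells without vector. A second plate will hold more vector-free wells.
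2. At biosafety level 2, I will add the vectors and put the first plate at 37 °C for 12–20 hours. This is the step that matters most for founder numbers. The second plate stays at 26 °C.
3. I will replace the medium on both plates and return the warmed one to 26 °C.
4. After about a week, I will count live green cells to assess delivery.
5. I will compare survival and renewed division in the warmed and unwarmed vector-free wells. The growth-promoting genes could conceal a heat-induced arrest, so vigorous transduced cultures cannot tell me that the heat did no harm.
6. I will passage the transduced cultures, record population doublings against untransduced cells, and freeze early stocks.

Nothing here justifies keeping the line permanently warm. I will book the 37 °C incubator for one night and expand the founders at 26 °C.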